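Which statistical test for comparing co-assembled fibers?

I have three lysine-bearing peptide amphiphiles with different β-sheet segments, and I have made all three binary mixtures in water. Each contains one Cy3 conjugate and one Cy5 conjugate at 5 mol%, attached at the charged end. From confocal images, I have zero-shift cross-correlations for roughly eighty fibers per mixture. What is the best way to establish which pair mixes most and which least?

Most people would run an ANOVA and order the means. That could give you a significant difference caused by the labels. Even 5 mol% dye at the far end can influence assembly, so that trading Cy3 for Cy5 changes a pair's histogram as well as its mean. There is no established size or direction to correct for.

You therefore need six conjugates and six mixtures, covering each pair in both orientations. Keep their histograms apart. Should the orientations disagree on order, or differ by roughly the gaps between pairs, your images cannot supply a ranking, although they can still show large blocks.

For the ranking itself, leave the dyes out. Titrate to the circular dichroism plateau near 220 nm, and calculate θmix − [xθA + (1 − x)θB] over several mole fractions x of A at one total concentration. A residual exceeding replicate error points to mixing. Corroborate this by mass spectrometry after 100-fold dilution into D2O, provided the fibers remain intact. Intermixed monomers approach similar exchange rates, whereas segregated ones stay distinct. Claim only the qualitative order that both support.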